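Anyone extracting RNA from nematodes might suppose that a good yield means an unharmed sample. However, a warm digestion to open the cuticle can leave the same amount of RNA in shorter pieces, probably because nucleases act before they are disabled. Immediate milling in denaturing buffer avoids the delay.

The precursor of urokinase, an enzyme that helps dissolve clots, also changes unobtrusively. In cold storage a little becomes active, probably cut by urokinase itself, and assays wrongly assign that activity to the precursor. In each case the material is all still present, but waiting has altered its form.

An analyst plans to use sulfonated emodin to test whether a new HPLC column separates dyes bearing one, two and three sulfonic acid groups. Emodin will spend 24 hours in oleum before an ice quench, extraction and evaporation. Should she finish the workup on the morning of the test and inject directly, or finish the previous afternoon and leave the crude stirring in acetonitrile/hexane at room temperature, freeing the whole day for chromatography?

The second schedule holds a mixture together with agents capable of transforming it. Wherever that happens, the original components diminish and their products build up. The polysulfonic acids correspond to intact RNA or uncut precursor, and carried-over acid and water presumably replace the enzymes. The overnight sample would contain plenty of dye but give one main peak, and a sound column might be rejected for failing to separate it.

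The speed and completeness of the loss are particular facts about emodin. Once out of oleum, its di- and trisulfonated forms become a single monosulfonic acid within about three hours under these conditions. Not even one disulfonated isomer persists to provide a second peak.

She should choose the first schedule, equilibrate the column before quenching, and inject promptly, confirming the mixture with a simultaneous NMR spectrum. The remaining crude can then be stirred deliberately for three hours, checked for loss of polysulfonated signals, and purified on silica with 10:1 ethyl acetate/ethanol to supply her monosulfonated reference.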